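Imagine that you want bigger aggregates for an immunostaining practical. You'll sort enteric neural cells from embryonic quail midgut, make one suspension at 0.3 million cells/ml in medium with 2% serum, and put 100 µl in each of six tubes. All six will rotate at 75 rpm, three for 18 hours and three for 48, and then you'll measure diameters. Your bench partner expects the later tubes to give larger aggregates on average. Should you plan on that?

Yes, you should. Let's recall when intuition about these cultures does go wrong. People assume that adding cells will give them bigger aggregates. Yet after 18 hours of rotation, diameter is much the same anywhere from 0.17 to 0.5 million cells per millilitre, and at 0.67 to 1.0 million you get smaller aggregates in much greater numbers. Perhaps lots of early clusters compete for the cells, or perhaps the medium gets exhausted. That part isn't settled. Either way, comparing a crowded tube with a dilute one can fool you.

Now look at how your tubes begin. Every one comes from the same suspension, at 0.3 million cells per millilitre. None is crowded, and none is denser than its neighbour. They also share a cell mixture and a rotation speed. You are varying only time, and at this density the average diameter keeps rising up to at least 48 hours. Your partner is right, and you have no need for a density pilot or a correction.

So do it in the ordinary way. First, mix the suspension gently as you dispense it, so that each tube gets its 30,000 cells. Second, start all six together and leave the speed alone. Third, take three off at 18 hours and three at 48, and photograph them at the same magnification. Fourth, measure the round, well-defined aggregates, using the same rule at both times for leaving out loose clumps. Finally, work out a mean for each tube and compare the two sets of three. You can read the difference as an effect of incubation time.

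Plot the individual diameters too, because the sizes will be more varied at 48 hours. For a staining practical, where you can pick out the specimens you like, that is a small price. Run the tubes as planned, and use the 48-hour aggregates for the class.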